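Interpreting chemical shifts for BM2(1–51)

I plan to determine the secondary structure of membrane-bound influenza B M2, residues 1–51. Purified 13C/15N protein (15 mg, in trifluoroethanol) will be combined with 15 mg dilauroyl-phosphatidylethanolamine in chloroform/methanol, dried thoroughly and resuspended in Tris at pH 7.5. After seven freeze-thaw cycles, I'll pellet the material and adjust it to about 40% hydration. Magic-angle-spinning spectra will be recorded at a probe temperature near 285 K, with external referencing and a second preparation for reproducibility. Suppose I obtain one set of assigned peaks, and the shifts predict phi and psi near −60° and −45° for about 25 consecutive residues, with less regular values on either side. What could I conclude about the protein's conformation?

Angles near −60° and −45° are characteristic of an α-helix, and 25 consecutive residues make about seven turns, roughly 37 Å long. That is a sensible length for a single membrane-spanning segment, provided the assignments place it over BM2's hydrophobic stretch, including His19 and Trp23.

I would consider whether the lipid could have imposed that result. DLPE has short chains and melts near 303 K, so at 285 K it is probably largely ordered, although the high protein content and heating from spinning will blur that. Ordered chains are extended, however, giving a hydrophobic thickness of roughly 25–30 Å, close to that of many fluid membranes. A mismatch of a few ångströms is normally accommodated through tilt, lipid adjustment or slight fraying at the ends. To overturn your reading, it would have to rearrange backbone hydrogen bonds across several turns, which is very costly inside a bilayer. Changes in helix packing are plausible, but a different core secondary structure is unlikely.

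The flanks need more careful wording. Less regular predicted angles can reflect turns, extended structure or motional averaging, so they don't by themselves establish disorder. That leaves each helix boundary uncertain by a residue or two, without weakening the long central run. Any residues missing from the spectra remain uncharacterised.

You could conclude that, in DLPE at pH 7.5 and about 285 K, the observed BM2(1–51) has one predominant backbone conformation containing a continuous α-helix of about 25 residues, consistent with the transmembrane domain, flanked by less regular segments. The single peak set indicates equivalent subunit environments at your resolution, or rapid averaging between them. Helix tilt, oligomeric state and whether the pore is open would need orientation or distance measurements, but the secondary-structure conclusion stands on these shifts.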